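To learn whether a naturally inactive relative of the protease cathepsin B can be revived, biochemists restore its catalytic cysteine. Success is often judged by whether a standard inhibitor blocks it or a probe labels it. A repaired enzyme can fail both tests while cutting its substrates, possibly because other substitutions have changed how those molecules bind.

The difficulty is a general one. Evidence that depends on an additional property will overlook every real case that lacks it.

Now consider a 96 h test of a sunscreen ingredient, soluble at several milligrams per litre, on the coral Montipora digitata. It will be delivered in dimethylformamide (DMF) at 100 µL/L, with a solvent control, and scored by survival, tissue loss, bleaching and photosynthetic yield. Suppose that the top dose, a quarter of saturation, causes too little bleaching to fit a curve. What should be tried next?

It is tempting to add four times as much stock, provided that the solvent control still passes. But that control recognises stress only when it takes one of four forms, much as the probe recognises only enzymes that bind it. The counterpart of the overlooked cutting is a behaviour: the coral throws out its mesenterial filaments, or digestive threads. The solvent would be judged inert in animals visibly reacting to it.

DMF can provoke this below the customary 100 µL/L, although all four measures show no detectable effect at 1,500 µL/L. The reason is unknown.

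Reach the higher doses without solvent. Stir excess ingredient in seawater, in glass, for at least 48 h at test temperature. After an hour's settling, take the central 80% as the top treatment and dilute it for the rest. Renew at 48 h, and analyse fresh and aged water to establish the real exposure.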